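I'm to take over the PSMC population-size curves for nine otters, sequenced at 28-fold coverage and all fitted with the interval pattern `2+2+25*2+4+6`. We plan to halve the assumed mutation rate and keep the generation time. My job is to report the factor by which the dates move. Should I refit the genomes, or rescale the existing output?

One time grid for every animal gives me pause. When a model's structure is dictated, its free estimates take up any mismatch. That is probably why PSMC can invent a recent boom. Splitting the first interval removes such spikes in some genomes and creates them in others, so to interpret recent sizes I'd run the unsplit and both split patterns, keeping each otter's least spiky curve.

But I'm only being asked for a factor. Dates are proportional to generation time divided by mutation rate, and that conversion comes after fitting. A false peak may well be present, and it would move by the same factor as everything else. I'll rescale the existing output and report that every date doubles.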